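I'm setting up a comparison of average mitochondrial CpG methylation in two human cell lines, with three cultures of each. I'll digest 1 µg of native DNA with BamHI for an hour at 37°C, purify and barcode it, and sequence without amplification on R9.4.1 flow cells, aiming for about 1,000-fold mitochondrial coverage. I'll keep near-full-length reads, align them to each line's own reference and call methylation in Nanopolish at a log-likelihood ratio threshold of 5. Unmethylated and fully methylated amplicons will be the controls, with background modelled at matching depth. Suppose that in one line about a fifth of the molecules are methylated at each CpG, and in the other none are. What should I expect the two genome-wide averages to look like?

BamHI normally cuts human mtDNA once and isn't blocked by CpG methylation, so methylated and unmethylated molecules should be linearised alike. Without amplification, the marks reach the pore intact. Keeping reads near 16.6 kb removes nearly all nuclear copies of mitochondrial sequence, and using each line's own reference stops sequence variants from masquerading as methylation.

That leaves the caller. Could its errors blur the difference? A threshold of 5 is strict, so many observations will be discarded as ambiguous, but those remaining will be mostly right. At 1,000-fold coverage over roughly 435 CpGs, sampling noise in the average will be tiny. False positives don't average away, though they should contribute only about a percent, perhaps a few, and both lines share them. That would matter if you were chasing 1% methylation, but it is small beside 20%.

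Methylated and unmethylated observations may also pass the threshold at somewhat different rates, which could shift the estimate by several points. Your two amplicon controls let you measure that, and it won't erase a gap this large.

So expect two clearly separated averages, consistent across the three cultures. The unmethylated line should sit just above zero, matching the unmethylated amplicon and modelled background. The other should come out in the neighbourhood of 20%, roughly 15–25% before calibration.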